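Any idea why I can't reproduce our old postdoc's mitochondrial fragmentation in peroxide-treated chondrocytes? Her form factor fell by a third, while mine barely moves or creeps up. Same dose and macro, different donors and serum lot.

My best bet is that your cells are getting a lower effective dose. The same nominal peroxide concentration can give very different exposures, and mild stress can elongate mitochondria, which could explain the upward creep. In order, I'd consider these causes:

1. The peroxide is being lost. Pyruvate in the medium destroys it, serum lots differ in scavenging, dense cultures clear it faster, and old stocks decay. Use a fresh bottle, dilute immediately before use, and treat in medium without pyruvate or serum, with matched controls. Match her cell number and volume too. You can check the stock at 240 nm, where 10 mM reads about 0.44 in a 1 cm quartz cuvette.

2. Your donors start or respond differently. Older or osteoarthritic chondrocytes may already be fragmented, and passaging changes their sensitivity. Compare your raw untreated form factor with hers. If yours resembles her treated value, there's little room to fall, so try earlier passages or healthier donors. If your untreated mitochondria are dots scoring near 1, budding during fission might even raise the score. In that case, check whether they get smaller, ideally by electron microscopy, before reading the creep as elongation.

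3. You're missing the window. Fragmentation can appear within an hour and then recover, and the timing may shift with donor and serum, so sample earlier as well.

4. The images differ. The same macro behaves differently with another pixel size or dimmer staining. Run it on her raw files to check you recover her numbers, then inspect your masks. If you can see fragmentation that the numbers miss, fix acquisition or segmentation.

Do the image and baseline checks first, as they cost no cells. Then treat one donor with 0, 0.5, 1, 2 and 4 times her dose, in your usual medium and in medium without pyruvate or serum, imaging at 30 minutes, two hours and her endpoint. Include a viability stain and 10 µM FCCP for 30 to 60 minutes, added after dye loading. If FCCP works, the assay can detect fragmentation, and a shift between media points to scavenging.

Should peroxide still do nothing, thaw one of her donors and test it beside yours, in both serum lots if any of hers remains. A response confined to her cells suggests real donor variation, which is worth reporting.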